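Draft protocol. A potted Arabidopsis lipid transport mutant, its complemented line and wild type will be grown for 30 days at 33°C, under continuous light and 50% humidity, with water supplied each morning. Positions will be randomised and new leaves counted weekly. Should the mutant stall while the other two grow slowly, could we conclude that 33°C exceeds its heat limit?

Comments. A stray second mutation would be the standard criticism, but the complemented line deals with it.

The difficulty is that one treatment delivers two challenges. Hot air at middling humidity is strongly drying, and an organism that succumbs doesn't reveal which challenge defeated it. This chamber's vapor pressure deficit would be about 2.5 kPa, probably enough for leaf water loss to outstrip uptake. You could conclude that the gene matters in hot, dry air, but might wrongly label a defect in water retention as heat sensitivity.

Prolonged growth above about 32°C calls for at least 80% humidity, at which wild type can grow at 36°C. Only one laboratory's experience supports that minimum, so test it as follows.

1. Grow all three lines at 33°C in both 50% and at least 80% humidity.
2. Verify both conditions at plant height throughout.
3. Claim a lower heat limit only if the mutant also fails in humid air while the others grow.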